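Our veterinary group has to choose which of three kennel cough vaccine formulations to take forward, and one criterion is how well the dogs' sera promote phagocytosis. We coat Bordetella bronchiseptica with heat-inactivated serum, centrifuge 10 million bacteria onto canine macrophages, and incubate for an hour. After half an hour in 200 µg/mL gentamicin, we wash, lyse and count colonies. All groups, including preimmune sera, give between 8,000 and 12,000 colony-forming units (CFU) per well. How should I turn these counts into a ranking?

Hold off on the ranking until you know that those colonies came from inside macrophages. A half hour at 200 µg/mL may leave extracellular B. bronchiseptica alive. If just one in a thousand survives, that is 10,000 CFU, as much as your whole readout, while the internalized population may be nearer 1,000. Washing leaves attached bacteria behind, and antibodies can alter attachment, so subtracting the preimmune count will not solve this.

1. Establish complete killing first, since this matters most. Put the full inoculum in assay medium without cells, including serum as usual. Treat with 0.25, 0.5, 1 or 2 mg/mL gentamicin for 30 minutes at 37 °C. Wash out the antibiotic and plate each entire sample. Select the lowest dose that reliably leaves empty plates.

2. Plan on about 1 mg/mL, which is 20 µL of 50 mg/mL stock per mL of final volume. That value has not been established across isolates, so let your plates decide.

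3. Repeat the infections at about 100 bacteria per macrophage for an hour, without centrifuging. Forced contact speeds up cytotoxic damage, and leaky cells admit gentamicin. A serum that merely protected macrophages could then appear to promote uptake.

4. Apply your chosen dose for 30 minutes and sample the medium for lactate dehydrogenase. If release exceeds that in uninfected wells, use fewer bacteria or a shorter infection.

5. Wash, lyse in 0.5% Triton X-100, and plate. Calculate percent recovery as 100 × recovered CFU / input CFU.

6. Multiply input CFU by the cell-free surviving fraction. This background must lie far below your smallest count, including the preimmune wells.

Now divide each dog's postvaccination recovery by its preimmune recovery, and compare formulations using dogs as the replicates. Before committing to a winner, confirm the order with staining that distinguishes internal from surface bacteria, because concentrated gentamicin might reach some internalized organisms too.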